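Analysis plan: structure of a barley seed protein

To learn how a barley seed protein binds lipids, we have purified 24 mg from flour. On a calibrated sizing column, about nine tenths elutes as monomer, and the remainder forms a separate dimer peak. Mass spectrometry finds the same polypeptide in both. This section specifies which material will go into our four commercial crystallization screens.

Ordinarily the dimer would be dismissed as too scarce for four screens, but that assumes the proportions have settled. A few refrigerated days can make a slowly forming dimer predominant, and abundance does not predict which form crystallizes.

A third of the barley protein will therefore stay concentrated at 4 °C while the rest is separated and screened immediately. Each day for at least three days, an equal load will be analysed for D/(M + D), where D and M are the dimer and monomer areas. Once this value stops climbing, the stored portion will return to the sizing column. A flat ratio, growing void peak or declining recovery ends the wait.

Both peaks, without their overlap, will go directly into all four screens at matching mg/mL and temperature. If reinjection after one and three days shows each regenerating the other, they will still be kept apart and used only fresh or promptly frozen, since the productive form may be short-lived.

This strategy has little evidence behind it, and the paired screens may favour monomer.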